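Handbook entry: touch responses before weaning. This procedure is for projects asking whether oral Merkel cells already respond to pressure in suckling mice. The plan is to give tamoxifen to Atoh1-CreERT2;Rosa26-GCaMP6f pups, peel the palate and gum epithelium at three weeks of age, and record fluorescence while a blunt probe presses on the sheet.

1. Start with VGLUT3-Cre;Rosa26-GCaMP6f instead. In adult hard palate and gingiva, the Atoh1 cross labels mostly non-Merkel cells, which can also respond to compression. Whether pups share this problem is unsettled.
2. Stain pup whole mounts from each region for GFP and keratin 8, because adult specificity may not carry over.
3. Outline individual cell bodies, since a brightening region does not identify the responder.
4. In gums, keep only clustered cells, because most scattered ones in adults lack keratin 8.
5. Report Merkel responses from populations that are about 90% keratin 8-positive or better.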